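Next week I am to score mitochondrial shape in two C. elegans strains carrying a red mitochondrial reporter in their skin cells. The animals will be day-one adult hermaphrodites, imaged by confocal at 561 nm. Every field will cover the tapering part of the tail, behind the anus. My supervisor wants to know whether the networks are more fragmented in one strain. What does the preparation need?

Round red spots would worry me in the midbody, where autofluorescent gut granules could pass for mitochondrial fragments. In day-one adult C. elegans hermaphrodites, brief fixation in 95°C water clears most of that visible background. It is worth using over the gut once a live and fixed comparison, at identical settings, shows that the reporter survives.

But my fields lie behind the anus, and the intestine ends in front of it. No gut granules will be in these pictures, so heat has nothing to offer me. It also dims or disrupts some mitochondrial reporters in these adults, and pattern is exactly what I am scoring.

I will immobilize live worms in 3 mM levamisole, mount them on grooved 10% agar pads and seal the coverslips with beeswax. I will image promptly, keeping time on the slide and microscope settings the same for both strains. Then I will hide the strain names, score fragmentation by one rule and compare the scores per animal. The ordinary live preparation is the one I will use.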